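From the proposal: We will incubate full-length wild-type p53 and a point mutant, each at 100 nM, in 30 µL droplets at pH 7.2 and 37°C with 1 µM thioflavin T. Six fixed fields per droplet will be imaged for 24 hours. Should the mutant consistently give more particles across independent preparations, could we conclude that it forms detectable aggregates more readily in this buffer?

Reviewer's comment: The reporter is in contact with the protein throughout the process being reported, so I considered whether the counts would describe a treated reaction. A probe can alter what it binds, and giving it to both groups does not guarantee that the effect cancels. It must, however, be plentiful enough to interfere. With dilute p53, thioflavin T suppresses aggregation at 10 or 20 µM, possibly by binding the assembling species, and counts then run low.

These droplets contain 1 µM. For this protein, pH and temperature, that concentration reveals individual aggregates without significantly disturbing their formation. The proposed conclusion would therefore stand. Keep the dye as written, apply the same particle detection settings to both variants, and compare the counts directly.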